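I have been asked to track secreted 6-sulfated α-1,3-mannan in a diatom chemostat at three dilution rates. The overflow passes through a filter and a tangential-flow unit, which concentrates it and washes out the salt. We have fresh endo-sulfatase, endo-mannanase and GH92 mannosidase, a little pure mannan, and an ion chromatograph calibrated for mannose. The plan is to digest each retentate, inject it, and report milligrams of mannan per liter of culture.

Two things could give me zero even from a productive reactor. The membrane retains other polymers with the mannan, and active enzymes can fail completely in that mixture. Also, my three enzymes release mostly mannose-6-sulfate, which the mannose peak will miss. Changing the detector cannot rescue a blocked digest, so purification comes first.

1. I will load a measured volume of filtered overflow, starting with about 200 mL, onto an anion exchanger. I will wash with 1.35 M NaCl, elute with 2.5 M and desalt. Since our strain is untested, I will first collect salt steps and locate the mannose-rich fractions by acid hydrolysis.

2. I will digest with an excess of all three enzymes (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts for calcium. A matching control gets heat-inactivated enzymes.

3. I will add an exo-acting mannose-6-sulfate sulfatase to release free mannose before injection. Without it, I would need a reducing-sugar assay such as PAHBAH.

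4. I will subtract the control and calibrate against pure mannan digested identically. A known amount run through the column gives recovery, which should be roughly 80%. Concentration is mannan mass in the eluate divided by (fractional recovery × culture volume). Preparative yield is no substitute, because it can run severalfold low.

5. For every negative, I will spike pure mannan into both purified sample and buffer. A smaller gain in the sample calls for more purification.

Only a purified sample with the right readout and good spike recovery earns "not detected," and even that leaves other mannan structures possible. Any other negative is inconclusive. The evidence for inhibition is limited and qualitative, and quantification is established for just one species, so I will also compare spiked retentate with spiked eluate from our reactor.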